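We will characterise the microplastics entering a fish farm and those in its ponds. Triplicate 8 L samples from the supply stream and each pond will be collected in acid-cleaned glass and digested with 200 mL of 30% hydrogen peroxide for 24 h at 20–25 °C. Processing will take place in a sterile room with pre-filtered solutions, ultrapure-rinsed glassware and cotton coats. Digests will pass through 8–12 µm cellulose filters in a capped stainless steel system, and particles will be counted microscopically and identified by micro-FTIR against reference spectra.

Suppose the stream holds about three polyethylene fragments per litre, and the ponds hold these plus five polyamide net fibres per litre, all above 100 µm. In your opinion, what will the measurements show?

Let's start with what reaches each filter. Eight litres gives us about 24 polyethylene fragments, plus about 40 polyamide fibres in pond samples, all much larger than the pores. There is no flotation step to lose the denser polyamide.

Peroxide digestion relies on plastic resisting oxidation better than organic debris does. Polyethylene does, but can we assume that for polyamide? Hot, concentrated peroxide can damage nylon. Here, though, we have one day at room temperature, and 200 mL added to 8 L gives roughly 0.7%. Even at full strength, these conditions should leave net fibres countable and their spectra recognisable.

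Could we be adding particles ourselves? To mimic the pond signal, contamination would have to deliver dozens of polyamide fibres to pond filters while sparing the stream filters. With filtered solutions, rinsed glass and capped steel, we would expect a few strays at most, and FTIR distinguishes cotton from nylon. Procedural blanks would quantify that background.

So we should see roughly three polyethylene fragments per litre in the stream, and about eight particles per litre in the ponds, comprising three polyethylene and five polyamide, with ordinary counting scatter and perhaps small handling losses. That points to polyethylene arriving with the supply and polyamide being added within the farm, consistent with the nets.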